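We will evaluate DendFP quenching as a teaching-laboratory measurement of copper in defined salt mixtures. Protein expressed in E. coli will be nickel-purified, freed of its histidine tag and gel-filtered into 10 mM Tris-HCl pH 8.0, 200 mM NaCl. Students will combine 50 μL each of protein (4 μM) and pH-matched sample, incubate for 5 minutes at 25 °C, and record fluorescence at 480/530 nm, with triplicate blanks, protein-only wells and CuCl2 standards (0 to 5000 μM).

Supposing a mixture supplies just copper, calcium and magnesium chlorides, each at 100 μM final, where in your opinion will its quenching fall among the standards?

The obvious expectation is that the mixture will quench like the standard containing 100 μM copper in the well, since copper is the only likely quencher present.

That would fail if calcium or magnesium either quenched DendFP, making the copper read high, or displaced copper from the protein, making it read low. Each is present at the same concentration as copper and in fiftyfold excess over the 2 μM protein, so both possibilities deserve a moment's thought.

Direct quenching is implausible. Cu(II) has a partly filled d shell and is redox active, so it can accept energy or an electron when bound near a chromophore. Calcium and magnesium are colourless, closed-shell ions with neither route available. Their chlorides together add only 0.6 mM to the ionic strength, against at least 100 mM NaCl from the protein buffer, and the samples are pH-matched, so an indirect effect on the chromophore should be negligible too.

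Competition is similarly unlikely. Copper binds protein surfaces chiefly through histidine and other nitrogen or sulfur donors, for which calcium and magnesium have affinities that are orders of magnitude lower. These two ions prefer oxygen donors, and their binding to ordinary surface carboxylates generally requires roughly millimolar concentrations or more. At parity with copper, they will not appreciably displace it. Tris does bind copper and lowers its free concentration, but the protein solution brings the same Tris to the standards, and neither calcium nor magnesium binds it strongly enough to disturb that balance.

The obvious reading therefore holds. The mixture should match the 100 μM final CuCl2 standard within replicate scatter. If the standards are labelled by their concentration before the 1:1 mixing, that is the one marked 200 μM.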